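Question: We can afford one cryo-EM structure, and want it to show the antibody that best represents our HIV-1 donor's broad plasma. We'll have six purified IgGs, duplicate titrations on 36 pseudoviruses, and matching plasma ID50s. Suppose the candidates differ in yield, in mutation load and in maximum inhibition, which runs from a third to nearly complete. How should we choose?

Best answer: With ceilings that different, be careful how you define a hit. A definition drawn from textbook positives fails selectively on the atypical ones. Water microbiologists who count only blue-green Pseudomonas colonies on one selective agar miss most of the real ones, which are tinged brown.

Your equivalent would be requiring an IC50. A curve that flattens at 35% has none, however much IgG you add. That antibody would look narrow, and you might spend your structure on a less representative one.

A candidate can share the plasma's specificity without reaching 50% on most plasma-sensitive strains. Leave the plateau free when fitting, and if several curves level off near or below half, score the whole panel at 20% absolute inhibition. Require reproducible dose dependence. An irrelevant IgG should never reach that line, and weak neutralizers shouldn't turn broad. Then favour the candidate whose sensitive strains overlap the plasma's and whose IC20s correlate most negatively with ID50.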